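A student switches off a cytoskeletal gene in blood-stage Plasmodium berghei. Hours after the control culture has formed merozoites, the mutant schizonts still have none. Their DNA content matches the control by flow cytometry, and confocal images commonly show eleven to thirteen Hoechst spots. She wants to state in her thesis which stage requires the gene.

Question 1. Do her images establish that the nuclei finished dividing?

They do not. Plasmodium separates its chromosomes within an intact envelope, and the final nuclear division comes with segmentation. Her spots show segregation, but several could occupy one nucleus. Even perfectly resolved DNA leaves the envelope invisible.

Question 2. What should she measure next?

She should count nuclear bodies on Giemsa smears from the same time point, keeping "Hoechst foci" as a separate tally. A sensible start is 100 schizonts per stain and condition in three independent experiments, grouped as 2–5, 6–10 and more than 10. After checking that both tallies roughly match in segmented controls, she should compare mutant with control for each stain.

Question 3. Suppose most mutants show six or seven Giemsa nuclei. What may she conclude?

About two foci per nucleus, with normal DNA content, fits segregation without the last nuclear division. Spots alone would have suggested a pure segmentation defect. She should present both counts and keep the conclusion provisional until she images the envelope, because the pattern has had little validation and tightly packed nuclei can look fused in Giemsa.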